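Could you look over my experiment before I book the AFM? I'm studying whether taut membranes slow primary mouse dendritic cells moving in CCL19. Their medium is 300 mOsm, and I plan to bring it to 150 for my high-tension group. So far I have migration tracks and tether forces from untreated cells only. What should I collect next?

First find out whether 150 mOsm deserves that label. Stimulated HL-60 cells can offset a twofold dilution, whereas fourfold raises tension and abolishes polarity. Labs differ on this, and dendritic cells need their own check.

Add 1, 2 or 3 mL of water per mL of medium to reach 150, 100 or 75 mOsm, maintaining CCL19 throughout. Record tether forces from individual cells, dilute, and revisit them five minutes later. Track migration at the highest osmolarity where force reproducibly rises. Otherwise, unchanged speed might merely reflect unchanged tension.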